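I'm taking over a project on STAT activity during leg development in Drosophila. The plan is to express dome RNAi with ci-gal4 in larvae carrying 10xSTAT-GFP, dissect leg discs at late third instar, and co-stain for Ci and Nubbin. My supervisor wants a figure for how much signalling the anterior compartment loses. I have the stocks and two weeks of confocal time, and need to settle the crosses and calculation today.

Most people would first divide anterior GFP by posterior GFP, since the two share a larva and a slide. That assumes the posterior ignores the knockdown. In the wing disc it doesn't: JAK/STAT restricts its own ligand, Unpaired, so anterior RNAi raises ligand expression and lifts posterior signalling enough to induce ectopic wing. The ratio then hides the posterior response and exaggerates the loss. This hasn't been established for leg discs, so I need an outside baseline until I've looked.

1. I'll set up a driver-only cross with the same reporter dose, on the same food and at the same temperature. This is the addition that matters most.
2. I'll dissect both genotypes at late third instar, take the same leg pair, stain them in parallel, and image GFP and Nubbin at identical settings.
3. I'll outline the compartments using Ci and measure background-subtracted mean GFP in each.
4. I'll divide each anterior value by the mean control anterior, and each posterior value by the mean control posterior. The fraction of signal lost is one minus the anterior result.
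5. I'll look at the posterior itself. If it is brighter than control, or has Nubbin where control legs have none, I'll reject it as a baseline. If it matches on both counts, I can use it for this driver and stage.
6. If the posterior is altered, my first thing to try will be truncated Dome, UAS-domeΔCYT, with ci-gal4 at 25 °C. It is considered milder, so I'll confirm that anterior GFP falls, and then repeat the posterior comparison.

If confocal time runs out before I can assess the posterior, I'll rely on the separate controls. Today I'll set up both crosses, and the figure for my supervisor will be knockdown anterior against driver-only anterior.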